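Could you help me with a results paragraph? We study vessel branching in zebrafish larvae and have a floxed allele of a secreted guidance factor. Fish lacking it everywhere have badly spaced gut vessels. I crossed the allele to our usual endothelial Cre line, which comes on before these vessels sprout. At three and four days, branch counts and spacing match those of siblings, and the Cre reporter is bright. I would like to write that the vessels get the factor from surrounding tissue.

Hold that claim. An early driver can leave intact cells that supply their neighbors, hiding a defect that a later driver reveals. Your reporter shows recombination only at its own locus. Measure loss of the floxed exon in endothelial cells sorted during sprouting, then repeat with an independent endothelial driver and Cre-only controls. Experience varies between labs, so check whether your two lines agree. Until loss proves nearly complete, write: "No branching defect was detected in this genotype at three or four days. Deletion may be incomplete, so an endothelial requirement remains possible."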